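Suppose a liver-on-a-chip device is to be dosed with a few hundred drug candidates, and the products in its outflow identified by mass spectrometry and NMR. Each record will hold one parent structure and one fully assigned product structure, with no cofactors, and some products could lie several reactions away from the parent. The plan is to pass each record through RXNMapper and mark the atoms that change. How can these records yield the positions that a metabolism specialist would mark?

Compare RXNMapper with maximum common substructure (MCS) alignment on a sample before labelling the whole collection. The reason follows from what a record contains.

An enzyme alters a few atoms and leaves the rest intact. The instruments reveal the structures before and after, but not which atom became which. Any label therefore rests on two inferences: a pairing of atoms, and a rule for choosing the site among those that changed. Since most of the molecule survives, finding the largest shared fragment, as MCS does, is a natural way to pair them.

Both inferences matter in the mammalian database MetaQSAR. There, RXNMapper labels equal the experts' in about half of reactions, MCS labels in two thirds, and MCS with chemical rules, called AutoSOM, in over nine tenths. Whether the mappers rank that way on chip records is unsettled, but if they do, the planned route would yield avoidably wrong sites.

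First remove multistep records yourself, since AutoSOM cannot recognise them. Run both mappers on about 100 pairs, including hydroxylations, and examine the maps wherever labels conflict. If conflicts are rare, keep RXNMapper, although both can still miss a specialist's choice. If only MCS maps correctly, switch. If both fail, try adding the missing co-reactants, then label remaining failures by hand.

Where maps are right but sites are wrong, change the labelling rules to these:

1. Standardise charges and tautomers, and test whether non-hydrogen atoms were only added or only lost.
2. For additions, mark atoms gaining a neighbour, first detecting glutathione conjugates and marking the atom receiving sulfur.
3. For losses, mark the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis takes the carbonyl carbon.
4. Otherwise, mark hydrogen or charge changes if skeletons match, and changed environments from a looser MCS if they do not.
5. Include symmetry-equivalent atoms.

Label the full collection with the mapper and rules that this inspection supports.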